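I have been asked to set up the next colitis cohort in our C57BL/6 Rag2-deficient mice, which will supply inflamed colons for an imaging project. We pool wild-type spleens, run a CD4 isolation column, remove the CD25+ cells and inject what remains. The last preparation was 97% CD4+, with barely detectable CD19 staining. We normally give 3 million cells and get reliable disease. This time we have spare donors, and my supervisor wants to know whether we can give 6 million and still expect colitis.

Is there any way that doubling could cost me the disease? It can with CD25-depleted whole splenocytes. There, about 6 million conventional CD4 cells, together with plenty of B cells and the CD25−Foxp3+ cells that escape depletion, can rebuild a regulatory T cell population and keep the recipient healthy. All three components have to be present.

I would reach that CD4 number, and some Foxp3+ cells will surely get through. But our cells go over a CD4 column. Even if every contaminant were a B cell, I would transfer only 6 million × 0.03 = 180,000, far below the roughly 10 million that suffice for protection. The recipients have no mature B cells of their own. Purified CD4 cells remain colitogenic at 6–10 million, so I can say yes and follow our usual routine.

1. I will isolate CD4 cells and deplete CD25+ cells as before, making one pool so that every recipient gets the same material.
2. I will count viable cells and run our normal CD4, CD25 and CD19 purity stain to confirm that the columns worked.
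3. I will inject 6 million viable cells per mouse by our usual route, matching recipients for age and sex. A few littermates will get buffer alone to provide normal colons.
4. I will record starting weights, then follow weight, stool and general condition under our approved humane endpoints. I will not assume that twice the cells means half the time to disease.
5. I will collect colons at our usual time and have a segment of each scored blind, so that the imaging group knows how inflamed its tissue is.

There is no reason to redesign the preparation or hold the dose down. I will tell my supervisor to expect colitis at 6 million and book the donors.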